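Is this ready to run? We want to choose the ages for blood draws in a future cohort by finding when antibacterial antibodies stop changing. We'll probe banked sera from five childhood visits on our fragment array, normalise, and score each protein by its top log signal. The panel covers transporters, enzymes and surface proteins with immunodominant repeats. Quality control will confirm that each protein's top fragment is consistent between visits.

Best answer: Consider what "stop changing" means when you keep only the highest of several readings. It means that the highest one has stopped, which tells you nothing about those below it.

A repeat that plateaus or saturates early could therefore make a surface protein look settled while responses to its other regions develop. It would pass your quality control perfectly, and you might omit the later draws that you most need.

Add a check that fragments move together, since many do and some may not. Correlate each pair across visits within each child, and average over pairs and children. Flag bright proteins that do no better than unreactive ones, then plot their fragments against age. Wherever a high, level fragment conceals changing ones, average all that protein's log signals, the dominant one included. Choose your sampling ages from those curves alongside the fragment plots.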